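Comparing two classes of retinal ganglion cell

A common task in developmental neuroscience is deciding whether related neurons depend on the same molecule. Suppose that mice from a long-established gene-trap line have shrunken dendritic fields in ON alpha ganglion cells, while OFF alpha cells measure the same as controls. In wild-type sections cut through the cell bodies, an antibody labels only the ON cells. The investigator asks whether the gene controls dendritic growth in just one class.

Only complete gene loss can answer this. Transcripts that bypass a trap may preserve enough function for OFF cells, making a common requirement appear selective. Recombine a floxed allele in the germline to disrupt the coding sequence early, and verify protein loss by western blot. Then compare both classes in null, trap and wild-type mice of identical age and background. Some traps prove equivalent to nulls, but a strong phenotype cannot establish that. Retest the negative staining by imaging whole cells from a tagged line throughout development, since somatic sections can miss dendritic protein.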